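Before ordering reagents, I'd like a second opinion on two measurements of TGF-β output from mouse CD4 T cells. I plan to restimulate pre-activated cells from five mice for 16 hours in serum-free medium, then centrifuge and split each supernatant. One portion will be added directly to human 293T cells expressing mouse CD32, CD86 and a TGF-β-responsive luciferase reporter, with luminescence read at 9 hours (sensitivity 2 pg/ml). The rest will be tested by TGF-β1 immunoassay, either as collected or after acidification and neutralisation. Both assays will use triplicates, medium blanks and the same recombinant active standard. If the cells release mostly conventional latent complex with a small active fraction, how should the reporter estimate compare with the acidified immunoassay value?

The reporter estimate should be much lower, because it detects active TGF-β, whereas acidification releases the latent pool and lets the immunoassay measure total TGF-β1.

That gap could close if the reporter cells activated most of the latent complex themselves. Efficient activation, however, generally needs integrins αvβ6 or αvβ8, or substantial proteolysis. Ordinary 293T cells are poor activators of soluble latent complex, and adding CD32 and CD86 supplies neither mechanism. Slight conversion over nine hours might nudge the reading upward, but would leave it far short of the total.

The straightforward expectation therefore holds: the reporter should read well below the acidified value and much nearer the untreated immunoassay value.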